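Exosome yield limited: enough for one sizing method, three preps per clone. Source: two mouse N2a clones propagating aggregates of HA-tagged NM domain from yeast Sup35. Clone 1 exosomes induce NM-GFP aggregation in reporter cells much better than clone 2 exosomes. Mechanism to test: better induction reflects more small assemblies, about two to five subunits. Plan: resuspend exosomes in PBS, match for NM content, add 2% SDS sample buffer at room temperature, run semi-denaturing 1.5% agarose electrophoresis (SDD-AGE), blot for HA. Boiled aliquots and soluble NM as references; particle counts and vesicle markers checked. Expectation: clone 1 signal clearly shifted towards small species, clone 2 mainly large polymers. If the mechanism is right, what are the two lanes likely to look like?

The expected shift requires small assemblies both to survive sample preparation and to separate from other forms of NM.

Release from vesicles should not be limiting, since 2% SDS dissolves their membranes. Matched NM content and particle counts address loading differences.

Survival is less secure. Mature amyloid withstands SDS at room temperature, but assemblies of two to five subunits have fewer stabilising contacts and may dissociate. The treatment could therefore preserve the large polymers while erasing the very species proposed to distinguish clone 1.

Even if they survive, resolution is a problem. NM-HA is about 30 kDa, so these assemblies span roughly 60–150 kDa. A 1.5% agarose gel separates polymers in the megadalton range and barely sieves proteins this small. Dimers to pentamers would run in or beside the broad monomer zone. Boiled and soluble references locate that zone but cannot reveal its composition.

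Clone 1 could show a stronger fast zone if oligomers account for much of its NM, but this would be indistinguishable from extra monomer. Moreover, the blot reports mass, whereas seeding depends on particle number. Moving 5% of the NM from 100-subunit polymers into tetramers would more than double the number of assemblies while scarcely changing the smear.

Thus, even if the mechanism is right, the two lanes will probably look similar, each with a high-molecular-weight smear and an unresolved signal near the monomer position. That result would not refute the mechanism.

The single sizing method should instead be mild cross-linking of intact exosomes with a membrane-permeant reagent, followed by gradient SDS-PAGE and HA blotting. Cross-linker strength should first be titrated on cell lysate, with soluble and fibrillar NM as references, because collisions and partly cross-linked polymers can also generate ladders. A consistently stronger dimer-to-pentamer ladder in clone 1 across the three preps would then support the mechanism.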